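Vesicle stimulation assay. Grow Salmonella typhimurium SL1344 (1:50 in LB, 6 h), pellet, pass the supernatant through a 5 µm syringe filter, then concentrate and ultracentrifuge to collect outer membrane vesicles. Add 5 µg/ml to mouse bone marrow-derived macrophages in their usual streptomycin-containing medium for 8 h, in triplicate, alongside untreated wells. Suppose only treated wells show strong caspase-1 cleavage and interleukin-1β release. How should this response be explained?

Suppose we credit the vesicles and turn out to be wrong. What could have reached only the treated wells? Let's follow the bacteria backwards. Ultracentrifugation pellets any remaining cells along with the vesicles, so we depend on the filter. But Salmonella is roughly 1 µm wide and 2–5 µm long, and readily passes a 5 µm pore. Even if our first spin removes 99.9% of a culture at roughly a billion cells per millilitre, we leave a million per millilitre, which we then concentrate.

Would the antibiotic rescue us? SL1344 is streptomycin resistant, so it would not. Unless another effective antibiotic is present, even a small inoculum can multiply for eight hours. These bacteria also come from a growth phase in which their SPI-1 secretion system is active, and a few per macrophage can trigger NLRC4 and caspase-1, while their LPS primes interleukin-1β production. Our untreated wells would look perfectly clean throughout.

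We could also be pelleting shed flagella. Flagellin can activate the same pathway if it reaches the cytosol, though live bacteria deliver it far more efficiently.

So we cannot attribute this response to vesicles, and infection by carried-over Salmonella is the likeliest explanation. We should plate the preparation and the well medium, expecting colonies, then remake the vesicles using a 0.22 µm filter, confirm sterility and use gentamicin. If activity survives, density-gradient purification and a flagellin-deficient strain will help us establish whether the vesicles themselves are responsible.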